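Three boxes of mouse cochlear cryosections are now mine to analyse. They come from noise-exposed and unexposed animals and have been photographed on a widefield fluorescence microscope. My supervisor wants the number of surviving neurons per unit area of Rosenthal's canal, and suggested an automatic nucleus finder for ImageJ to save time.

Most people would fetch ITCN from the official ImageJ site, match the cell width and press Count. However, that copy reportedly runs at threshold 0.0 with no way to change it, and can report roughly three neurons for every two a person sees. I will get the other version, from UC Santa Barbara, and start at 0.1. The usual rescue for old counts, multiplying by 0.63, is not established for mouse cryosections. I will therefore count some of the same fields blind, covering all turns, and scale by my manual-to-automated ratio.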